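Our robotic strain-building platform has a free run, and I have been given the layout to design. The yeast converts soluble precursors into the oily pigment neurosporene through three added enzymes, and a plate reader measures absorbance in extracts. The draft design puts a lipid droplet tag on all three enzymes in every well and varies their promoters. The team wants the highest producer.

Every well in this draft could share one handicap, because tagged enzymes appear to compete for droplet surface. Three anchors may yield much less than one. I will fill the first plate with the parent and single-anchor strains, starting with the desaturase, whose substrate is oiliest, in both inward and outward orientations. Next comes the first enzyme, facing the cytosol. Only individually helpful fusions will be paired. Pairing is sometimes harmless, and labs report mixed outcomes, so each later plate will carry the best single fusion as the standard to beat.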